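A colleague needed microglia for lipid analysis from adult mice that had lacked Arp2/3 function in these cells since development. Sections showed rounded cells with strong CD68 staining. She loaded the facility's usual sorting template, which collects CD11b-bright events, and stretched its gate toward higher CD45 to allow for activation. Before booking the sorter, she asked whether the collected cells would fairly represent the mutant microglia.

After developmental Arp2/3 loss, reactive-looking microglia can remain CD45-low while dividing into CD11b-high and markedly CD11b-low populations. Her sections therefore do not justify expecting higher CD45, and her gate could omit the most altered cells. She should display live, single CD45-positive cells lacking CD3, CD19, Ly6C and Ly6G across the whole CD11b axis, locating background with a fluorescence-minus-one control. If the CD45-low band holds two populations, she should collect each separately. Evidence for this pattern is limited, so she should first check a pilot sample beside a control.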